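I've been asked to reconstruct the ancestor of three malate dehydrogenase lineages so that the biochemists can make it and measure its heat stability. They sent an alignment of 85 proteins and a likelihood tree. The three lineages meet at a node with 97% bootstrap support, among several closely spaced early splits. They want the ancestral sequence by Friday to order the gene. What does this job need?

Alignments like this arise as lineages inherit one protein and alter it at different speeds. Closely spaced splits leave few shared changes. Faster lineages can then attract each other in the analysis, leaving slow ones together through retained residues. My target ancestor might never have existed as drawn, yet the software would reconstruct it anyway.

So I first need divergence ranks that owe nothing to their tree. I'll count unique replacements in almost invariant columns. I'll also insert 100 random sequences, with the alignment's length and average composition, one per parsimony run with 20 random addition orders, and see which branches collect them. Anything collecting at least 5% comes out, though that cutoff is only a rough guide. I'll repeat about four times to uncover moderately fast lineages, then compare ranks using each lineage's slowest sequence.

If my three are always the slowest, I can't distinguish their node from artifact, although it may be real. I'd look for shared indels and reconstruct under alternative topologies before anyone orders DNA. If neither divergence nor shared function predicts the group, and model and sampling checks hold, I'll proceed provisionally.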